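Have you ever wondered what an enzyme does besides catalysis? Consider a membrane protease that keeps a partner protein abundant. Mutate its catalytic residues and the benefit disappears, so cleavage seems responsible. In fact those residues also help shelter the partner by binding it, and another inactive mutant still protects it. Damage aimed at an enzyme's chemistry can cost it its contacts too. That brings me to your plan.

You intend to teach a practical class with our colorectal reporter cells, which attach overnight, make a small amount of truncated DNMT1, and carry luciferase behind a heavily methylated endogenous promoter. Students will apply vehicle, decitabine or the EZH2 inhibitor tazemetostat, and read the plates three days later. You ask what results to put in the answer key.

You too have an altered enzyme that is known for one reaction, and its binding duties may have suffered as well. Where the protease holds a partner, DNMT1 recruits histone-modifying repressors, and our version probably recruits them poorly. Thinking only of methylation, you would predict nothing from tazemetostat, and might mark good results wrong.

The promoter is methylated, but its silencing is not intact. Experience with this line, rather than the analogy, says to expect roughly tenfold induction or more with unchanged methylation, as with EED or class I HDAC inhibitors. Decitabine should demethylate and induce more strongly. Parental and UHRF1-hypomorphic cells respond much less to the histone drugs. Rehearse with 1 µM tazemetostat for 72 hours beside parental cells, bisulfite-sequence the promoter, and give expression and methylation separate columns in your key.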